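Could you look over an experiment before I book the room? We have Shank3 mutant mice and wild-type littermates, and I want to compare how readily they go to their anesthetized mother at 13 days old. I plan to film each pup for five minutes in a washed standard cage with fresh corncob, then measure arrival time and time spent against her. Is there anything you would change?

Mix 30 cc of soiled bedding from the pup's home cage with 100 cc of your fresh corncob, and spread it evenly over the floor. Without that familiar smell, most pups may freeze even though their mother is present. Arrival times then bunch at the cutoff, and a fearful mutant can look unattached.

Bag enough for every trial beforehand, matching the collection spot and days since cage change across litters. Keep the dam and waiting pups warm, place her consistently, and start each pup alone at one end. After each recording, wash and dry the cage and refill it with the same litter's mixture.

The ratio is workable but has not been shown to be the best, so try it on spare wild-type pups from several litters. Adjust the bedding if they freeze, and add time if they are merely slow. Then hold everything constant.

Score entry, latency, time and distance using zones along her belly and back, and record immobility separately. Treat non-arrivals as censored, test several siblings, and account for litter statistically.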